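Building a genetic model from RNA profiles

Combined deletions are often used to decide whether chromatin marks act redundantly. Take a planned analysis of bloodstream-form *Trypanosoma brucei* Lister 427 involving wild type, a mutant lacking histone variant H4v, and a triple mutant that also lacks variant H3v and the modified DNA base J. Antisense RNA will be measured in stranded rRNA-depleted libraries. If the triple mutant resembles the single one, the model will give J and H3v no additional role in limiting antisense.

Prepare both poly(A)-selected and rRNA-depleted stranded libraries before drawing the model. In this strain and stage, the triple mutant has broadly raised antisense in both, but only poly(A) libraries clearly distinguish it from the H4v mutant. Depletion alone would therefore encourage the false conclusion that the other marks add nothing.

Poly(A) selection alone misleads in a different way. It reveals the peaks near termination sites caused by J loss, which depletion misses, yet it fails to show the near doubling across whole transcription units caused by H4v loss. H4v would then appear to matter only in combination with other losses.

The procedure is as follows.

1. Grow three cultures of each genotype. The H4v mutant already supplies one positive control, and a J-null strain should be added if available.
2. Treat each RNA sample with DNase and divide it between the preparations, so that culture differences cannot explain a disagreement.
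3. Count each strand in 5 kb windows advanced by 1 kb. Assign as antisense the reads opposing the local unit's direction.
4. Multiply each count by one million and divide by that library's total mapped reads.
5. For every window, divide the mutant mean by the wild-type mean from the same preparation. Wild-type antisense signal in these cells is roughly ten to a hundred times higher in depleted libraries, so a mismatched denominator would swamp the genetic effect.
6. Plot both sets of ratios against unit boundaries. Score local peaks and broad increases separately, judging differences between genotypes against the variation among cultures.

The resulting model concerns steady-state RNA. Attributing an effect to readthrough, as opposed to processing or stability, requires nascent RNA measurements. For the antisense model, credit the further deletions with an added effect whenever either preparation reproducibly separates the triple mutant from the single one.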